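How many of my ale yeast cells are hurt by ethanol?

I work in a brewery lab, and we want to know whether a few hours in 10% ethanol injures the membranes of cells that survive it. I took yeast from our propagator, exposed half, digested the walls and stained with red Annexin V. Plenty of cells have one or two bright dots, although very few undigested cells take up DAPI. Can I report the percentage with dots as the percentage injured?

Your yeast divides by budding, so roughly half the cells carry bud scars, and these can expose phosphatidylserine and bind Annexin V without any stress. Counting every dot could inflate your answer by tens of percentage points.

Repeat the staining, follow it with Calcofluor white, and image through each cell. Ignore dots on chitin rings, which are scars. Keep the others, including dots on solid chitin spots, because wounds collect chitin too. Tally lysed or uniformly stained cells separately. For both ethanol and control samples, report 100 × (cells with a dot outside scars) / (all cells scored), calling it phosphatidylserine exposure outside scars.

Your DAPI count may err the other way, since calcium-dependent repair seems to shut wounds before much dye enters. Give undigested cells 15 minutes in DAPI medium with nothing added, ethanol, 20 mM EGTA, or both. Strong uptake only with both suggests wounds that normally reseal, though EGTA may itself make cells more vulnerable.

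The evidence for scar staining is limited, so check that your unexposed ale strain has its dots mostly on rings.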